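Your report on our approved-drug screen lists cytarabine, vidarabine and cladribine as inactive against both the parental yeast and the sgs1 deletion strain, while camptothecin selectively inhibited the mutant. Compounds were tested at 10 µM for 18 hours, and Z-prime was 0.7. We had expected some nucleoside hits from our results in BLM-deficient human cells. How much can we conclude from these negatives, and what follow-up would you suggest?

These negatives say very little about whether Sgs1 protects against nucleoside analogues, and they do not contradict your BLM results. Standard yeast phosphorylates vidarabine poorly and lacks deoxycytidine kinase (DCK), which activates cytarabine and cladribine, so little active drug probably formed. The Z-prime and camptothecin result show that the assay worked, but our "inactive" means only that 10 µM did not inhibit growth in these strains.

We suggest this follow-up:

1. Express human DCK and adenosine kinase in both strains, with empty-vector controls. Markers permitting, use synthetic medium lacking thiamine, adenine, uracil and leucine, where native uptake can suffice for cytarabine and vidarabine. That may not hold for cladribine or every background, so add human ENT1 if responses are weak.
2. Run triplicate threefold dilutions from about 1 mM, solubility permitting, down to 0.1 µM in that medium for 24 to 48 hours. Retain camptothecin, and normalize each strain to its own vehicle control.
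3. If the mutant is more sensitive, confirm this with independent clones and SGS1 complementation.
4. If neither responds, check transgene expression and measure drug triphosphates by LC-MS to see whether activation is still limiting.

Equal inhibition of both engineered strains across full curves would be a meaningful negative for yeast. If your main interest is BLM rather than a yeast screening platform, go directly to dose responses in matched BLM-deficient and complemented human cells.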